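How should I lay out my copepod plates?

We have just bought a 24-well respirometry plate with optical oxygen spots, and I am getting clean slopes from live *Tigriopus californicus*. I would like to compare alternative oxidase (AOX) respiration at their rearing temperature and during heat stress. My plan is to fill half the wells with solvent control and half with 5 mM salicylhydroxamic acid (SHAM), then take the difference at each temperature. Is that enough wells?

**Accepted answer**

Your replication is reasonable, but you need two more treatments: potassium cyanide (KCN), and KCN plus SHAM.

At a dose like yours, either compound alone can drive a comfortable animal's oxygen use up about two- or threefold. Heat may remove that boost or turn it into a decline. Your difference could then shift with temperature without reflecting AOX's contribution, whatever sensor you use.

First try several SHAM doses, with and without KCN, and keep the lowest that maximally cuts cyanide-resistant uptake. Experience varies between labs, so this also tells you whether your copepods are stimulated.

Then spread about ten wells per treatment and temperature across plates, adding copepod-free wells for each solution. Hold solvent, pH and timing constant, and model treatment by temperature, allowing for biomass and date.

The number to compare is **rate(KCN) − rate(KCN + SHAM)**. This is apparent AOX capacity, which depends on SHAM being selective and won't tell you the flux in undrugged animals. Also report the rate remaining with both drugs and each drug's signed effect. Skip pathway percentages if either drug increases uptake or their reductions add to far over 100%.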